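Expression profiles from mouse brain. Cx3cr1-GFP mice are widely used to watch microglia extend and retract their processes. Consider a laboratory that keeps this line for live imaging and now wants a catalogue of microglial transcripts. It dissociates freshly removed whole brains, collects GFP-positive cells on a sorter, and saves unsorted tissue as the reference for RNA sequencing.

Microscopists identify microglia partly by their branches, whereas a GFP gate also admits labelled monocytes and meningeal and perivascular macrophages. Subtracting monocytes alone leaves the macrophages, just as subtracting midline from a fly breathless sort leaves other non-tracheal tissues.

Before sequencing, survey all the starting tissue at high gain and record each fluorescent population. At several gate settings, measure sorted-to-unsorted qPCR ratios for markers of each. Off-target enrichment rivalling that of microglial markers calls for a different or additional label, such as TMEM119 staining, which needs its own validation. Until then, describe the cells as reporter-positive.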